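A glance at ordinary plates would suggest that laboratory Aspergillus niger cannot make sclerotia, its compact resting bodies. Yet sparse colonies make plenty on malt agar containing the detergent Triton X-100, for unknown reasons.

Heat tests would similarly suggest that phage T4 hardly needs its shell protein Hoc. But particles missing both Hoc and a second protein, gp24, can survive pumped filtration poorly, possibly for want of bracing. The shared pattern is that a negative result in one setting fails to carry over to another.

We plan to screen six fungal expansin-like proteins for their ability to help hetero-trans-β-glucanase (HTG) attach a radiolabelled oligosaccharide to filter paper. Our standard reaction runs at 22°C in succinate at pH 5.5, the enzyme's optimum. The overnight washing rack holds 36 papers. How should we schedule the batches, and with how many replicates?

Every candidate would face a single, undemanding condition, which can conceal an ability as plain agar does. Here that condition is the optimum pH, where HTG possibly needs no help loosening cellulose. A schedule built around it could discard active proteins, however well replicated.

The bacterial expansin EXLX1 helps insignificantly at 5.5, but most at 4.5 and moderately at 6–6.8. Fungal proteins may differ, so schedule a scan for each.

1. Use a time course of up to 24 hours to find conditions giving linear incorporation at pH 4.5, 5.5, 6.0 and 6.8.
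2. Give each candidate one batch, with triplicates with and without it at every pH, making 24 papers.
3. Fill the remaining twelve places with inactivated-enzyme blanks.
4. Compare corrected rates at all four values before dropping any candidate.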